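When competitors have different needs, choosing one protocol can choose the winner.

Keep fruit flies in sealed wells, changing plates weekly, and some strains die early while another lives normally. It resembles a difference in ageing, but condensation is probably responsible, and more frequent changes improve their survival.

Or compare fuels for making protein in yeast extract. Desalt the extract, and creatine phosphate beats fructose bisphosphate. Leave it crude, and the order can switch, probably because the sugar relies on small molecules that desalting removes.

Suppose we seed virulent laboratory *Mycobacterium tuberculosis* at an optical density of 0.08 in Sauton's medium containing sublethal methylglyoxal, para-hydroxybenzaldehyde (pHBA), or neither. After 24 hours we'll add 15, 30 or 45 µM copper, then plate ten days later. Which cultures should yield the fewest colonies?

Our competitors are aldehydes, and those 24 hours are our weekly plate change or desalting step. Whom they favour has to be learned by experiment. At partly lethal copper doses, expect the fewest colonies with pHBA, and more with methylglyoxal than with copper alone. You might wrongly file methylglyoxal as purely protective.

Add the aldehydes with the copper, though, and they trade places: methylglyoxal sensitizes, and pHBA appears to protect. Why timing reverses their effects is unsettled. To see both sensitize, give 1.2 mM pHBA a day ahead, hold freshly diluted methylglyoxal back for the copper step, and match each schedule's controls for time in medium.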